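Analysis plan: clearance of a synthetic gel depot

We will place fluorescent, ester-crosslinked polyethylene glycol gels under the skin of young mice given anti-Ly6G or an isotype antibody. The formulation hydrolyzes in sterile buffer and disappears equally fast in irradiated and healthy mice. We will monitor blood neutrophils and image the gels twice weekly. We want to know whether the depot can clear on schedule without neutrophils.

Unchanged degradation after depletion is ambiguous when breakdown depends on phagocytes. A subcutaneous hyaluronic acid cryogel in mice is such a case: it needs the phagocyte oxidase, and antibody treatment leaves some neutrophils at the implant. Our formulation, however, hydrolyzes without cells and keeps its pace in irradiated hosts. Its breakdown needs no phagocyte, so a few surviving neutrophils could not be concealing a requirement for them. We will use the ordinary two-group comparison.

1. We will randomize mice of the same sex, age and background to the two antibodies. All gels will come from one batch, and the image analyst will be blind to treatment.

2. Before dosing, we will specify the smallest change in half-life that would matter for the depot's use, and choose group sizes accordingly.

3. We will confirm that the antibody worked from blood counts, identifying neutrophils without relying on surface Ly6G, which the treatment masks.

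4. We will keep imaging settings constant, subtract background, and express each gel's fluorescence as a fraction of its day 3 signal.

5. We will estimate each half-life by interpolating between the readings on either side of one half. The mouse will be the unit of analysis. Any extruded gels will be excluded and reported by group.

6. We will report both curves and the difference in mean half-life, with its 95% confidence interval. An interval wholly inside the chosen margin will count as no meaningful change, and one wholly outside it as an effect of the regimen on timing. An interval that crosses the margin will be reported as too imprecise to decide.

The design needs no implant cell counts, oxidase-deficient mice or marrow transplants. If the half-lives agree within the margin, we will conclude that the depot clears on schedule and that neutrophils are dispensable for its breakdown.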